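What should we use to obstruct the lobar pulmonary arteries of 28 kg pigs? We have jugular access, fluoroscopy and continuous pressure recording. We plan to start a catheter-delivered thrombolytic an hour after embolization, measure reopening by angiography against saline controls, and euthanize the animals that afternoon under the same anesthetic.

**Best answer:** An injected obstruction has to lodge in the right place and last until it is measured. Material that the body clears fails when there is time to clear it. That is why clot disappoints in chronic pig models, whereas 15 cm silk strands alone leave proximal plugs weeks later, probably by tangling.

Your experiment ends within hours, however, and dissolving the obstruction is the very thing you are measuring. Silk would not respond to the drug.

Use ordinary autologous clot. Let each pig's blood set in tubing, cut pieces wide enough to lodge in lobar branches, and inject them gradually while watching pressure. Take your baseline angiogram and treat as planned.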